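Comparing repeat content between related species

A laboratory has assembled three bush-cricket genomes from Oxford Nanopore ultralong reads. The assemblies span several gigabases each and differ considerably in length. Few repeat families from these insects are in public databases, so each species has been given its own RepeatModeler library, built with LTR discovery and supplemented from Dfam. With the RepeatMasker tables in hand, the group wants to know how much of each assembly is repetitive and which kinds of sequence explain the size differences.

The comparison first needs a separate measurement of tandem repeats. Long reads preserve satellite arrays, but RepeatModeler targets interspersed elements and RepeatMasker's tandem search targets short units. Arrays can escape both, leaving a sizeable fraction of an assembly counted as unique.

Treat every species as follows.

1. Replace interspersed repeats with Ns in a working copy.
2. Run Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`. Try a maximum period of 2000 on one chromosome, adopting it if coverage rises appreciably.
3. Convert hits to zero-based BED and merge overlaps.
4. Divide the length of the union of tandem and RepeatMasker intervals by assembly length, listing the added tandem bases separately.
5. Softmask the original assembly with that union.

Evidence on the usual gain is thin, and a tandem-poor species may gain little, so never transfer one species' increase to another. Before attributing size differences to a transposon class, run an independent pipeline such as HiTE and report ranges. Class percentages can diverge even when interspersed totals agree.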